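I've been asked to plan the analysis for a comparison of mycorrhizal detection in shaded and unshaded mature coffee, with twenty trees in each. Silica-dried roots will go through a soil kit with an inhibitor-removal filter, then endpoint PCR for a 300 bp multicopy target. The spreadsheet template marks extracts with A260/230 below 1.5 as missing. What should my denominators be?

That template decides who counts before the outcome is measured. If sound samples can lack the qualifying trait, the exclusions pile up in one class. I remember that chromatin maps lose fragile nucleosomes like this, because digestion cuts their DNA too short for the accepted size range.

For me the lost class would be extracts carrying ultraviolet-absorbing root compounds, which needn't inhibit PCR. I could lose nearly every tree. If shade affects phenolic content, which I don't know, I could also lose the groups unequally.

Coffee extracts from this sort of kit can amplify at A260/230 near 0.3 and A260/280 near 1.1, and CTAB preps that read a little better can fail. So I'll delete the rule and start from twenty per group. Each extract gets diluted to a nominal 20 ng/µL, probably an overestimate, and tested at 2 µL per 25 µL reaction. For blanks I'll try more and less template and a spike of amplifiable DNA, since weak colonisation is less certain territory. I'll mark a tree missing if its spiked reaction keeps failing.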